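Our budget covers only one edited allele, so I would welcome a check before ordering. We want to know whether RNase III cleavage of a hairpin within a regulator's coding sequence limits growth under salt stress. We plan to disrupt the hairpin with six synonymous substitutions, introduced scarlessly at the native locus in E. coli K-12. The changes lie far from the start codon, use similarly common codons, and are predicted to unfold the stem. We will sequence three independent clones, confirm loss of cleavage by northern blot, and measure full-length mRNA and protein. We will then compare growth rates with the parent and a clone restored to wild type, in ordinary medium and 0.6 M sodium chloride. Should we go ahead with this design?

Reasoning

Six synonymous substitutions leave the protein sequence intact, but they could change expression by a route other than RNase III, which would mimic the effect of losing cleavage. The strongest effects of synonymous changes on translation arise near the start codon, where structure controls ribosome loading, and these sites lie far from it. Similar codon frequencies also make a large change in elongation unlikely. Measuring both full-length mRNA and protein will show whether lost cleavage is accompanied by more transcript and correspondingly more regulator, or whether protein output has shifted on its own.

A mutation acquired elsewhere during editing could also alter salt tolerance. However, the same accident is unlikely in three independent clones, and a background mutation would persist when the hairpin was restored. A phenotype shared by all three clones and lost in the restored strain therefore belongs to the edit. Scarless replacement leaves no marker to disturb neighbouring genes.

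A real effect could be missed if the stem survived the substitutions or refolded into another substrate. RNase III needs a substantial stretch of double helix, so six changes chosen to break pairing have a good chance of removing the site. The northern blot tests this directly, and a failed disruption would not be mistaken for evidence that cleavage is irrelevant. If cleavage disappears but protein and growth stay the same, that is a meaningful answer for these conditions.

The edit might also change growth generally, giving a difference in salt that has nothing to do with stress. Ordinary medium supplies the comparison needed to see whether the proportional effect is larger in salt. At 0.6 M, sodium chloride slows K-12 substantially without stopping it, leaving room to detect either improvement or impairment.

None of these risks is likely to mislead with the controls already included, and there is good reason for confidence that one allele will give an interpretable result. Go ahead and order it as designed.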